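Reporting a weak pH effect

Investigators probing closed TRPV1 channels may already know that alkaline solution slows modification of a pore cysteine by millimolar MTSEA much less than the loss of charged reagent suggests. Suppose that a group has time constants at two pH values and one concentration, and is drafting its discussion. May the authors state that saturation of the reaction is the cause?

They may call it the probable cause, but should stop short of asserting it. The effect itself needs no qualification. At position 679 of the closed rat channel, modification follows charged MTSEA, and moving 2 mM reagent from pH 7.4 to about 10 reduces that species tenfold or more while the rate falls by half. Near saturation is the leading explanation, although alkalinity could also compensate by increasing thiolate or changing gating.

Dilution at constant pH avoids those complications. The time constant τ is measured with fresh 2 and 0.1 mM reagent at pH 7.4. An increase far short of 20-fold shows that rate is not proportional to concentration, C. The first model to try is then τ = τmin(1 + K/C), fitted as a line against 1/C with intercept τmin and tested at a third concentration. Even a good fit cannot distinguish slow cysteine exposure from slow reaction of bound reagent.

The authors should write "probably because the reaction is near saturation" and run the dilution before predicting any rates.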